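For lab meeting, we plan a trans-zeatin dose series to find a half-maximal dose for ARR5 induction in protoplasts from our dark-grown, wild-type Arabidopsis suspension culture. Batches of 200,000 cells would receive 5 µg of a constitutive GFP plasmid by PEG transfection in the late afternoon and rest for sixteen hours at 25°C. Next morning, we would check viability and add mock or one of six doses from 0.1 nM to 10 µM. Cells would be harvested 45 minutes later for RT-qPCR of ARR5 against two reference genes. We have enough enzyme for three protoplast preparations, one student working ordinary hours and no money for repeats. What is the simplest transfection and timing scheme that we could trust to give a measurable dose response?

The measured signal runs from added zeatin through the cells' own receptors and phosphorelay to endogenous ARR5 RNA. The GFP plasmid contributes to none of these steps. It cannot usefully normalize the result either, because RNA comes from transfected and untransfected cells alike, and two reference genes already serve that purpose. PEG treatment would add cell loss, stress and variability without supplying any needed information.

Dropping transfection raises the question of whether the overnight rest should go too. Same-day treatment would limit deterioration, but freshly digested cells are stressed and may carry cytokinin from their culture medium, if it contains any. That could raise basal ARR5 and compress the response. Washing and resting should reduce both problems, while keeping digestion and harvest within ordinary hours.

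The opposite risk is that sixteen hours leaves cells alive but poorly responsive, which a viability stain would miss. Dark-grown cells depend on supplied sugar, so resting them in only salts or mannitol could starve them. A medium containing usable sugar addresses this, although responsiveness still needs confirming before all the enzyme is spent.

The remaining choices are sound. ARR5 is a primary response gene that does not require light for induction, and 45 minutes suits its rapid rise. Six tenfold steps from 0.1 nM to 10 µM should bracket the midpoint, though they will locate it only approximately.

The scheme should therefore omit both plasmid and PEG. Prepare and wash the protoplasts in the afternoon, then rest them for sixteen hours at 25°C in darkness, in hormone-free, osmotically supported medium containing sugar. Next morning, check viability, treat with solvent-matched mock or the six doses, and harvest each at 45 minutes. Use the three preparations as independent replicates on separate days.

As a precaution, include an extra mock and 1 µM pair treated on the day of the first isolation, and finish that preparation's qPCR before starting the others. Switch to same-day treatment only if that pair responds and the rested cells do not. Measurable induction after resting is likely, while a midpoint in the nanomolar range is a less certain expectation.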